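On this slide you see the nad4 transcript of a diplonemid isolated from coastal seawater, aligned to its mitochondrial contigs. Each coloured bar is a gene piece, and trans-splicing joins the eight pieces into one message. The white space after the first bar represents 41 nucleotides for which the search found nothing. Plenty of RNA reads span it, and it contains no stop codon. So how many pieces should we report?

Answering nine could invent a piece. In these mitochondria, A-to-I and C-to-U edits often crowd at module ends, and the aligner gives up before the module does. So first read onward into the genomic flanks of both neighbours, a little over 41 bases each. Continue the alignments without gaps, letting genomic A pair with cDNA G and genomic C with cDNA T, never the reverse. If that fills the space, lengthen those bars and report eight. If it fails, search more widely with the same tolerance, and call the stretch unassigned until you find its source.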